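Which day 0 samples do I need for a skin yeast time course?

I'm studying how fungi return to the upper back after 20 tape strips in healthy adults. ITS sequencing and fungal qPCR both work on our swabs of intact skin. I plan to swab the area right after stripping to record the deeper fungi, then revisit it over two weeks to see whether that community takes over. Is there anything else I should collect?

**Best answer:** Collect a shallower reference, because 20 strips may remove the fungi you hope to record. A nearly empty swab mostly reports contaminants, making later samples look misleadingly different.

For bacteria on the upper buttock, DNA is undetectable by about 15 strips, so the deep baseline goes at about 10. Even that varies between labs, and fungi on the back need their own check.

Run fungal qPCR on separate patches after 0, 5, 10, 15 and 20 strips. **Your reference is the deepest level reliably above air-exposed blanks.**

On one side of the back, prepare separate 2 cm² patches at surface, intermediate and reference depths. Swab each once, immediately, with about 50 firm strokes of a moist swab. On the other side, make four wounds without swabbing, and sample a new one on days 1, 3, 7 and 14.

Verify that all baselines exceed blanks. Then plot each follow-up's dissimilarity from that person's surface and deep profiles. Bray-Curtis suits ITS, which aligns poorly across distant fungi.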